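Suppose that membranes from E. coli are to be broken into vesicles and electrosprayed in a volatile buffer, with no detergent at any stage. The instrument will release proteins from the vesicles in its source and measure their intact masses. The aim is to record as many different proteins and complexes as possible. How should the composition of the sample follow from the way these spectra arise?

A protein gives a resolved peak series only if it reaches the droplets, acquires charge and escapes the bilayer. The spectrum therefore counts proteins that complete this journey, and the spray solution affects that count.

The usual reasoning says that additives broaden peaks, so all glycerol should go. That considers peak width but overlooks how many species appear. E. coli vesicles yield markedly more protein species with 5% glycerol than without it at identical settings, and source activation alone then releases complexes of up to several hundred kilodaltons. Glycerol may loosen the bilayer through mild supercharging, or it may just reduce aggregation in solution.

The recipe follows from the final concentration. The fraction of glycerol stock needed is 5% divided by the stock strength, so a 50% (v/v) stock must supply one tenth of the volume. Prepare both stock and vesicles in 500 mM ammonium acetate, with the vesicles at about 330 μg/mL protein. Mix one part stock with nine parts vesicles, and spray the resulting sample at 5% (v/v) glycerol and about 300 μg/mL protein.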